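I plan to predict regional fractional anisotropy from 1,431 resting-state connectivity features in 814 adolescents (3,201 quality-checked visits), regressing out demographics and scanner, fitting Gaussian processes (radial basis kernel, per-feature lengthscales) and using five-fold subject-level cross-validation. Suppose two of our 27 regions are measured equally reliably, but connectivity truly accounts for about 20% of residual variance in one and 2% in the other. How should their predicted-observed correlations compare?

A perfect predictor has a correlation with the observations equal to the square root of the variance it explains. Your ceilings are therefore about 0.45 and 0.14, a ratio of roughly three. Equal reliability means that measurement noise favours neither region.

Both results will fall below those ceilings. Each fold trains on about 650 people, with repeat visits adding only partly independent information, and that is little for learning 1,431 lengthscales. The weaker signal will usually lose proportionally more, because it is harder to separate from noise.

You might wonder whether the difference would reflect the kernel's preferences more than the biology. To erase the gap, the model would have to recover nearly all of the signal in the weak region while capturing only about a tenth of the explainable variance in the strong one. That would take radically different kinds of relationship, such as a simple dependence on a few connections in one and intricate interactions in the other. Nothing here suggests that. Both regions share the same inputs, subjects and fitting procedure, and a radial basis kernel accommodates both near-linear and smoothly curved relationships. The algorithm will affect the absolute values, but is very unlikely to overturn a tenfold difference in signal.

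Expect the 20% region to have the clearly higher correlation. As rough estimates, it might reach 0.2 to 0.35, while the 2% region gives 0 to 0.1 and may be indistinguishable from zero.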